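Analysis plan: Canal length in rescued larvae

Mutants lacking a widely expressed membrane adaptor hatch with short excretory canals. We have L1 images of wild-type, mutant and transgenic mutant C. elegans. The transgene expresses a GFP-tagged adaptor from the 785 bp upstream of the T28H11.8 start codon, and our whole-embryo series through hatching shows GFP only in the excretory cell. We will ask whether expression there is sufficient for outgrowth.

We will compare canal length relative to body length across genotypes and interpret restoration as cell-autonomous rescue. That reading is uncertain with pgp-12 or glt-3, whose expression in other embryonic tissues could supply the activity. Our construct uses T28H11.8 and has been imaged across the relevant stages, so no replacement driver is required. It involves no ZF1 tag for endogenous ZIF-1 to degrade early, making degron controls and zif-1(gk117) unnecessary. Absent rescue will be reported as inconclusive, because expression may begin after lumen initiation.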